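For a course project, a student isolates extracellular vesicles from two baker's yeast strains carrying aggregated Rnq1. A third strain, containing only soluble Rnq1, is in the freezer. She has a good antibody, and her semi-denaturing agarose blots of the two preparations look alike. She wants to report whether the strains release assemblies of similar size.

**Why is her comparison incomplete?**

The agarose method preserves only SDS-resistant material and separates small oligomers poorly, so substantial differences can escape notice.

**What should she do next?**

She should incubate unlysed, Rnq1-matched vesicles in PBS with 0.005% glutaraldehyde (15 minutes, 37°C), quench with Tris, and only afterward add detergent for SDS-PAGE and blotting. She can then compare oligomer bands.

**Why thaw the third strain?**

It supplies two cross-linking controls. Its lysate should remain monomeric, or the dose needs lowering. Its vesicles may smear anyway, showing why smears alone cannot prove aggregation.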